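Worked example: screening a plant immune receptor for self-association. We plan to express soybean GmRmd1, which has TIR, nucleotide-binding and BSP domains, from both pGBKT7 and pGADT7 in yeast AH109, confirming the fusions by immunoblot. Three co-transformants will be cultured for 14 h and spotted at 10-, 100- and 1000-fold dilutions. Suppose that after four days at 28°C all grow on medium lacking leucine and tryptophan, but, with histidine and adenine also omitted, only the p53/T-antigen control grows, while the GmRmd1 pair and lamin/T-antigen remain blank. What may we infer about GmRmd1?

My first thought is whether either GmRmd1 fusion could activate the reporters by itself. That would produce unwanted growth, though, and the pair is blank, so autoactivation cannot explain this result. Growth without leucine and tryptophan shows that the cells carry both plasmids and argues against serious TIR toxicity. The controls show that the selection works, and the immunoblots, assuming full-length bands, exclude failed expression.

I take a false negative more seriously. Demanding both HIS3 and ADE2 activation can miss weak binding, and TIR self-association is often weak. A full-length receptor may also remain autoinhibited without its effector or plant partners, and a blot cannot establish folding or nuclear entry. These possibilities limit how far I can extend the result, but they don't change what the plates show.

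I would infer that full-length GmRmd1 shows no detectable self-association as these Gal4 fusions in AH109 under stringent selection. I would not infer that it is monomeric in soybean or never oligomerises on activation. If that wider question matters, I would test the isolated TIR domain, use selection lacking histidine but retaining adenine with empty-vector controls, and try co-immunoprecipitation in plant tissue.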